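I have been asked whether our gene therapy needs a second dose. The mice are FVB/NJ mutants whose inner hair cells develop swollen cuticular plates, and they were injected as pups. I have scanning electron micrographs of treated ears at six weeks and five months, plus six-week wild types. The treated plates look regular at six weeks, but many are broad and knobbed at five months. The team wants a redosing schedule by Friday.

My first instinct is to count knobbed plates as relapses and schedule a dose before they appear. But wild-type FVB/NJ plates can enlarge and grow a small knob by about four months, while hearing is still good. Against six-week controls, even a lasting rescue could look like failure.

So the schedule must wait for five-month wild types and untreated mutants of the same background, imaged at the same cochlear position and angle. I will record apical area and knobs separately, set cutoffs from those wild types, and rescore.

Surface views may still leave the groups indistinguishable, so I also need radial sections for transmission electron microscopy. A dense, homogeneous plate would support continued rescue, even if it overhangs a neighbor. A broken or displaced plate under a protruding apex would indicate disease.

The normal change is documented in just one colony, and our controls will show whether ours shares it. On Friday I will explain that the present images cannot tell us whether the treatment has worn off.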